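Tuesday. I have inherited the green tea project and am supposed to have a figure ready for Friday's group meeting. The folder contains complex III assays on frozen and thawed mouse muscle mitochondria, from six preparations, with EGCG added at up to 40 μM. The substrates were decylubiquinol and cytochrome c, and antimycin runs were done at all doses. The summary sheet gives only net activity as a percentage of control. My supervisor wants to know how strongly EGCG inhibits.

Those percentages hide two measurements, and I need both. EGCG gives up electrons readily, so it could be speeding up the antimycin runs. Wouldn't that cancel? Only if the side reaction were equally fast with the enzyme running, and I can't assume so when they compete for substrates.

I'll go back to the initial slopes and list total T, antimycin background B and S = T − B. Friday's figure will have three curves against dose, all in nmol/min/mg. I'll also take differences from vehicle within each preparation and put confidence intervals on ΔT, ΔB and ΔS.

If T sinks while B stays put, I have a case for inhibition. If B rises under an unmoved T, I'll say that background explains the loss and inhibition hasn't been shown. If they converge from both directions, it could be a mixture. I mustn't mistake a noisy T for an unmoved one.

Should B rise, I'll try EGCG without mitochondria against cytochrome c, quinol and the pair, remembering that a bypass might need membranes. I'll book the respirometer too, since real inhibition could be hiding underneath.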